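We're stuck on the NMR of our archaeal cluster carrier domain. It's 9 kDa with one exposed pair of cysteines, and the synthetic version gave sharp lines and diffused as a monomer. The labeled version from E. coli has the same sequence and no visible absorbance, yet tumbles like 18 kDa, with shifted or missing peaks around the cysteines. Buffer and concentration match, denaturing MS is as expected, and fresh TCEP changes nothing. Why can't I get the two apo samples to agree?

Your E. coli sample probably isn't apo. One zinc ion shared between two cysteine pairs would give a colorless, TCEP-resistant dimer with perturbed peaks at that site. Denaturing MS would lose the metal, and the synthetic protein never encountered cellular zinc.

Add 5 mM pH-matched EDTA, keep the TCEP, and repeat the HSQC. Sharper lines and returning peaks would implicate metal, though exchange may take overnight and no change doesn't rule it out. ICP-MS showing about 0.5 zinc per chain would identify it, and adding half an equivalent to the synthetic protein should reproduce the dimer.

For future preps, include EDTA and reductant after any nickel step, then gel filter into Chelex-treated buffer. If the metal resists, try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Failing that, chelate in 6 M guanidine and refold, or use reverse-phase HPLC in 0.1% TFA, as was probably done for the synthetic material.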